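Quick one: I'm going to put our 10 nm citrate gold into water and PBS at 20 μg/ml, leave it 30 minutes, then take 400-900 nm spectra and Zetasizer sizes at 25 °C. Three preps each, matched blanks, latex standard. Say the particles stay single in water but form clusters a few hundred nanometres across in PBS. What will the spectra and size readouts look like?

At 20 μg/ml you have roughly 2 × 10¹² particles per ml, giving a peak absorbance of about 0.3 to 0.4 in a 1 cm cell. That suits the spectrometer, and gold scatters well enough for DLS even at 10 nm. Could concentration distort the sizes? The volume fraction is only about one part per million, and transmission at the usual 633 nm laser wavelength remains ample, so multiple scattering and absorption should be minor, especially in backscatter.

Concentration does affect how quickly clusters grow. PBS screens the citrate charge, and particles at this density meet in well under a second, so aggregation will start on mixing and may continue during measurement. That changes the exact size, but hardly the contrast with water. Keep the timing consistent, and treat the size as specific to this concentration and buffer.

I also wondered whether the clusters would settle out of the beam. Even a solid 300 nm gold sphere falls only about 2 mm in 30 minutes, and loose clusters fall much more slowly. Substantial loss would need micron-sized aggregates or a much longer wait.

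So the water samples should stay red, with a clear plasmon peak near 518 to 520 nm and little extinction beyond 650 nm. DLS should give roughly 12 to 18 nm with a fairly low polydispersity index, although stray dust can raise the Z-average. The PBS samples should turn purple or blue-grey, with a weaker 520 nm peak and a broad band or plateau from about 600 nm towards 900 nm. Expect a Z-average of a few hundred nanometres, a broader distribution (polydispersity roughly 0.3 or more), stronger scattering and perhaps upward drift between runs. Any remaining single particles will be nearly invisible in the intensity distribution.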